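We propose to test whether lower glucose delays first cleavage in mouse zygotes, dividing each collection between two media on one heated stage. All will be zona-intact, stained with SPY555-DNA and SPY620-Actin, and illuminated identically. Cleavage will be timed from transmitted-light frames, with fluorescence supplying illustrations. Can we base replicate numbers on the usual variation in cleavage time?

Day-to-day temperature drift is the obvious objection, but both media share a stage in every run.

Staining a specimen inside its covering does raise the possibility of weak signal, which costs replicates whenever dim specimens become unscorable. Mouse zygotes reportedly take up these labels much more strongly after zona removal with acid Tyrode's, for unknown reasons, so yours may well be dim.

To affect your numbers, however, that dimness would have to enter the measurement. You will time cleavage by transmitted light, where a faintly stained zygote divides as visibly as a bright one. Leave the zonae on, calculate the replicates from the usual variation in timing, and analyse the two media as pairs within each collection.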